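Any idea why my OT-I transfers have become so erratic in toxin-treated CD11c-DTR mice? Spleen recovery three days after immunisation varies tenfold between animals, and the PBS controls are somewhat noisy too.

My best guess is variable transfer or immunisation, amplified by uneven dendritic cell depletion. Noise in the PBS group means the toxin is unlikely to explain everything.

Start with the transfer, since partly missed tail vein injections easily produce large differences. Filter the cells, aim for over 90% viability, remix before loading each syringe, warm the mice and record doubtful injections. For a day three readout, 500,000 to a million dye-labelled, congenically marked naive OT-I cells is reasonable. Retro-orbital injection under anaesthesia is a good alternative. Use one antigen preparation and alternate between groups as you inject.

Next comes depletion. A few surviving dendritic cells can support substantial priming, and they begin returning within a few days. Dose by weight, typically 4 ng/g intraperitoneally 18 to 24 hours before immunisation, from single-use aliquots. Check splenic depletion in spare mice at the time of immunisation, because day three is too late to judge it.

If you give repeated toxin, sickness is another candidate, as the original CD11c-DTR line tolerates this poorly. Compare recovery with weight loss, and use a single dose or DTR marrow in wild-type hosts. Check that your donors lack the transgene too, since activated CD8 cells can express CD11c.

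The quickest way to separate these is to mix a distinguishable population of polyclonal CD8 cells into the OT-I inoculum. If both populations vary together, the problem is injection or spleen processing, and their ratio will correct much of it. If the reference is steady while OT-I numbers and dye dilution vary, look at depletion and antigen delivery. Include unimmunised recipients and toxin-treated wild types, and use counting beads for absolute numbers.

If division is uniform but recovery still varies, suspect timing and extraction. Around day three, activated cells are starting to redistribute and can be hard to release by mashing. Digest with collagenase and DNase, collect lymph nodes too, and try day four or five.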